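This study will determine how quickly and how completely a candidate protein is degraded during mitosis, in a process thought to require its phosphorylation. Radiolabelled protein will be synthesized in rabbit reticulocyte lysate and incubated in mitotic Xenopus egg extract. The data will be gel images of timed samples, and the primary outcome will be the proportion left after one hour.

Each translation will be split. One portion will receive alkaline phosphatase on agarose beads (30 minutes, 37°C), and the other will remain untreated. Both will be spin-desalted, which removes the beads, and assayed in the same extract. We will compare endpoints as total signal across all forms relative to time zero.

Untreated substrate alone could overstate survival, because phosphates added by the lysate can hasten conversion to a hyperphosphorylated, degradation-resistant form. Since support for this is limited to one transcription factor, we will retain the treatment only if it changes the outcome.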